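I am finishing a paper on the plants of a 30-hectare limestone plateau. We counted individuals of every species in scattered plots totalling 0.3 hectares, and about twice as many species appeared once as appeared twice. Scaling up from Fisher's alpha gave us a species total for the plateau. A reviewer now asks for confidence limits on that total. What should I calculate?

Work from your plot totals of s species and n plants. Avoid plugging plateau-sized numbers into Fisher's 1943 count variance. It saturates at α ln 2 however little ground you covered, and at your 1% coverage the actual uncertainty is three to five times wider.

Let U be your projected total minus s. Set ω = 0.3α/n, x = 0.3/(0.3 + ω) and X = 30/(30 + ω). Your 95% limits lie this far either side of the total:

1.96 × √[U + (U/α − X + x)² × α/(s/α − x)].

Tell the reviewer that they assume a plateau-wide logseries and exclude spatial clumping.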